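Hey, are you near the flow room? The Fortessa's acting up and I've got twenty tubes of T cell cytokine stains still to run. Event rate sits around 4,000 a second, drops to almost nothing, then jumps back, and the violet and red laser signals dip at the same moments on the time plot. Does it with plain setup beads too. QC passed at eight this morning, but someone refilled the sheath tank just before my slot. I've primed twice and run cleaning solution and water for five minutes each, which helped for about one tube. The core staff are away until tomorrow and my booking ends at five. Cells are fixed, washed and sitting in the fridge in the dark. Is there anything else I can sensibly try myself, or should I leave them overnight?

It sounds like air in the sheath filter or a pressure leak after the refill. Unsteady flow upsets laser timing, and priming won't clear the filter.

1. In standby, vent the tank, check it isn't overfilled, reseat the lid, O-ring and connectors, then repressurise and listen for hissing.
2. Tap the sheath filter and open its bleed until no bubbles emerge.
3. Prime twice, run water for five minutes, then run beads.

If the time plot stays flat for several minutes and bead intensities look normal, run your samples. If it isn't fixed in twenty minutes, stop and message the core. Fixed, washed cells are generally fine overnight at 4°C in the dark. Keep your compensation controls with them, since tandems can drift, and rerun any tubes acquired during the fault.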